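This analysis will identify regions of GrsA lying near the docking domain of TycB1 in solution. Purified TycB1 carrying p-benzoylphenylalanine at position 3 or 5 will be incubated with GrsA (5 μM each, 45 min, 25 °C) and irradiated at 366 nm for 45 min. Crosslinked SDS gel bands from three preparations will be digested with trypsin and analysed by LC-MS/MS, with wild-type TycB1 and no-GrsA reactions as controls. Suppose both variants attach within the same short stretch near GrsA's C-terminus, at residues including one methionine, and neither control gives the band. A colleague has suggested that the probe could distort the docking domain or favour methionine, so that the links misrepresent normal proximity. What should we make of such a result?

Let's draw the probe first. Benzoylphenylalanine is bulky and hydrophobic, so besides crosslinking it could disturb the docking domain or stick to a greasy patch. To mislead us, though, it would have to redirect TycB1 to the same wrong stretch from two different positions. Ordinary disruption would more likely weaken or scatter the links. Convergence near GrsA's C-terminus, where its partner docking element lies, is much more simply explained by normal binding.

Next we take methionine. The preference is real, but the excited carbonyl still needs to come within roughly 3 Å of a C–H bond. With side-chain reach and local flexibility, methionine might draw a link a few residues along, but it cannot recruit a distant region. We also have attachment at other residues in that stretch.

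What about the handling? Light at 366 nm is fairly gentle on protein, although 45 minutes of repeated excitation can accumulate brief encounters. At 5 μM, we would expect random collisions to label scattered sites on a protein this large, which has many other methionines. SDS and trypsin come after the covalent bond forms, so they can hide poorly recovered peptides but cannot create these links. Our controls show that the band needs both the probe and GrsA.

So we should accept that this C-terminal stretch lies near positions 3 and 5 of the TycB1 docking domain in the solution complex. The colleague's points limit only the fine detail: we should not treat the methionine as the closest native contact, or crosslink yield as a measure of distance. The regional assignment stands.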